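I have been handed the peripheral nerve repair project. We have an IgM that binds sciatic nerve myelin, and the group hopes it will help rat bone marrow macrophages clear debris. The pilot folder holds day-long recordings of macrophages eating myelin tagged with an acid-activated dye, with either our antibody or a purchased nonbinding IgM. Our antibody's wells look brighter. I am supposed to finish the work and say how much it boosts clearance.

A quick ratio from the pilot could credit our antibody with an effect that belongs to the control. If the purchased IgM halved uptake, an antibody that did nothing would appear to double it. I need vehicle wells to tell these apart.

The evidence for such suppression comes from microglial cultures, one laboratory and one control product, and the mechanism is untested. I must measure it in macrophages instead of borrowing a correction.

Every new plate will therefore carry vehicle (V), our antibody (T) and control IgM (C), all with cells and myelin. I will match buffers, remove preservatives and use spare wells for both antibodies at 20 and 80 µg/mL. I will include 0.5% serum that has not been heat-inactivated, since enhancement may need complement.

I will image at two-hour intervals for 24 hours, subtract background and integrate each curve. Within each of at least three independent experiments, I will calculate T/V, C/V and T/C, then get confidence intervals from the log ratios. For the dose series, I will test each antibody's vehicle-normalized slope against zero.

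My decision rests on T/V. Only an interval entirely above 1 lets me say that uptake rose, and I can add "specifically" only if T/C also clears 1. If T/C passes alone, I have not shown stimulation, and C/V tells me whether suppression explains the gap. The group gets all three ratios.

Should the control stray from vehicle, I will try another nonbinding IgM. I will also check that any enhancement disappears with unrelated membranes and shrinks with Fc blockade. Cytochalasin D can confirm internalization, but it stops basal uptake too, so it cannot validate a boost.

Finally, I will measure a myelin protein in lysates, keeping both controls. That needs its own C/V, because a control can look harmless in early lysates and still depress later fluorescence.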